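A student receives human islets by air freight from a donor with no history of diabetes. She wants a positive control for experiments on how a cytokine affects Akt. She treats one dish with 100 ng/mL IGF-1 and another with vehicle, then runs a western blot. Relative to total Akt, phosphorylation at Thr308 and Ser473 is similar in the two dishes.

1. Why might tripling the IGF-1 fail too?

Shipped human islets are often resistant despite healthy donors. Ongoing mTOR/S6K1 feedback inhibits IRS proteins, interrupting signaling beyond the receptor.

2. What should she try instead?

She should restrain mTOR by adding MSDC-0160 alongside her IGF-1 for 90 minutes, keeping the lowest of 10, 20 and 50 µM that restores both sites.

3. How will she know it worked?

Phospho-Akt divided by total Akt should exceed the vehicle and IGF-1-only values. Findings elsewhere are mixed, so she must check each donor.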